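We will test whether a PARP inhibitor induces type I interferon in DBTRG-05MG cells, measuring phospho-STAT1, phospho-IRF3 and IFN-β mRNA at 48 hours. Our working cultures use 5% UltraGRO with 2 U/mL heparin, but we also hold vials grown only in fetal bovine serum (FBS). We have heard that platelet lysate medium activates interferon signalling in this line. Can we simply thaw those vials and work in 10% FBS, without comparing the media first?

Yes. In DBTRG-05MG cells, this lysate with heparin raises phosphorylation of STAT1, STAT2 and IRF3 within two days and increases IFN-α, IFN-β and MxA transcripts. Vehicle wells in it are already stimulated, and phosphorylation stays raised at 2.5% lysate. Using 10% FBS gives a lower baseline than either concentration.

An interferon response to the lysate is the leading explanation, ahead of a contribution from heparin or serum absence, but the switch deals with all three. A preliminary baseline check is needed for stock with a history in lysate, which our reserve vials do not have.

We will thaw and expand those vials in 10% FBS without UltraGRO or heparin. Inhibitor and vehicle wells will share that medium and the same solvent concentration, and interferon-treated wells will confirm that the cells respond. Phosphoproteins will be normalised to their total proteins and IFN-β mRNA to stable reference genes. Induction will be the ratio of inhibitor to vehicle within each independent experiment.

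We will proceed directly with the FBS-only vials and leave the working cultures out of this assay.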